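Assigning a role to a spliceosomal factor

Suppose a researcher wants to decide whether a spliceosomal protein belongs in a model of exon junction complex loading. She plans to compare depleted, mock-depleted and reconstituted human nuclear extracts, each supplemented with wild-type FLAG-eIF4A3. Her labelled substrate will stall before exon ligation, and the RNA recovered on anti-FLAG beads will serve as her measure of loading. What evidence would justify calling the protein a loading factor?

The assignment requires a pulldown that distinguishes deposition from looser association. In mild buffer, eIF4A3 recovers stalled RNA even when there is no deposition site. A change after depletion could therefore occur without any change in loading.

The remedy is to include 1% Empigen BB during binding and in every wash. The site-independent signal disappears, while the deposited eIF4A3–MAGOH–Y14 core survives well enough for either eIF4A3 or Y14 to recover the RNA. Ultraviolet crosslinking contributes little and is omitted.

The bait must be present during splicing. Each extract also needs a tag-only reaction and a stalled substrate with a 15-nucleotide first exon, too short to carry the complex. This short control is expected to reach background in Empigen, which should be verified in the depleted extract as well.

Because depletion may reduce splicing itself, each whole pulldown is run beside 12% of its own input. For the intermediate, recovery equals (pulldown − tag-only background) ÷ input signal × 0.12. She should propose a loading role if Empigen-resistant recovery falls on depletion and returns on reconstitution.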